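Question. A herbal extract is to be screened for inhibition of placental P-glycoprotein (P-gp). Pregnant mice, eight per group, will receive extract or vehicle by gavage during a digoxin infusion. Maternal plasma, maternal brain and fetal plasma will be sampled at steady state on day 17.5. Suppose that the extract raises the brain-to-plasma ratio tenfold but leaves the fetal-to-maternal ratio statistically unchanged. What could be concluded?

Model answer. One probe is being asked to report on two differently built barriers. A probe responds strongly to a pump only if it has to cross the membrane that the pump guards. Given another way through, it arrives in similar amounts whether or not the pump works.

Mouse placental P-gp lies between two syncytial layers joined by gap junctions. Digoxin is narrow and crosses membranes poorly, so it probably takes the junctions and avoids the pump. Even complete loss of P-gp raises its fetal ratio only about 1.4-fold. The result would therefore support inhibition in the brain, but calling the placenta spared could clear a real inhibitor.

The placental screen needs a bulky, lipophilic substrate such as paclitaxel, whose ratio can rise roughly sevenfold at this age. Infuse about 3 µg/h subcutaneously for 48 hours, verify the plateau, and include a known inhibitor as a control. Measure plasma binding by equilibrium dialysis in each group, and multiply each total ratio by the fetal unbound fraction divided by the maternal one.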